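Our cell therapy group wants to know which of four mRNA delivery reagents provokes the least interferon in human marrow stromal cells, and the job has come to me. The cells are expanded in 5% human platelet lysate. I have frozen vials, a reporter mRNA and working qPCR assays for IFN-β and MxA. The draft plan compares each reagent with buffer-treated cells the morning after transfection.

The platelet lysate catches my eye. It can activate interferon signalling in glioblastoma cells, even at 2.5%. I cannot assume that stromal cells do the same, but an already stimulated buffer control could make an irritating reagent look quiet. I will adapt some cells to 10% fetal bovine serum for two or three passages as a first guess, then compare untreated IFN-β and MxA in both media, normalising everything to the serum control. If lysate raises the baseline, I will rank the reagents in serum once its baseline is low and stable.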